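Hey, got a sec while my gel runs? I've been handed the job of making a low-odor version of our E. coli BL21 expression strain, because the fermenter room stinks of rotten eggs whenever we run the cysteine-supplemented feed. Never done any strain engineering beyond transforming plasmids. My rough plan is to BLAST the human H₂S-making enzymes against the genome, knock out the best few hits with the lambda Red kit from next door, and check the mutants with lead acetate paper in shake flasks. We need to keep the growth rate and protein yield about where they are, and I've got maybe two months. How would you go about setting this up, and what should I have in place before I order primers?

I'd skip BLAST, since human homologs would miss the likeliest culprits, and start with cyuA (yhaM) and tnaA, which degrade cysteine. Leave the top cystathionine β-synthase hits, cysK and cysM, intact: they consume sulfide to make cysteine, so deleting them could worsen the smell.

1. Try reducing or slowing the cysteine feed and improving aeration first, which may be enough.
2. Get the exhaust vented or scrubbed and an H₂S monitor installed now, since smell is unreliable.
3. Record baseline growth, yield and sulfide in your production feed, using methylene blue because strips saturate.
4. Have your exact strain's genome, biosafety approval and compatible antibiotic markers ready, then design deletion and flanking verification primers.
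5. Make both singles, then the double, allowing a month. BL21 can recombine poorly, so keep P1 transduction from Keio mutants as backup.
6. Reserve two weeks for fermenter trials, since cyuA loss can increase cysteine sensitivity. If odor persists, try mstA (sseA).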